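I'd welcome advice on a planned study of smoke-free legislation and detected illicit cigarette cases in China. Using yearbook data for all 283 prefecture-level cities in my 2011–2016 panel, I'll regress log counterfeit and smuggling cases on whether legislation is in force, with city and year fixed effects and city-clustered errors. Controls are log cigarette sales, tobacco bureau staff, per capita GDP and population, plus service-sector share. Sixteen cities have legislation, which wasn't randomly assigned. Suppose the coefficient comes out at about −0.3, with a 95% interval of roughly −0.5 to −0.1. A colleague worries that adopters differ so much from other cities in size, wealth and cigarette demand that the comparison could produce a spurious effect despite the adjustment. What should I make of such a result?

I'd start with what the regression compares. City fixed effects remove stable differences in size, wealth and cigarette demand, so the estimate comes from changes within cities whose legislation changed, relative to changes elsewhere. The log outcome makes those comparisons proportional, and the controls address measured changes in sales, income, population and enforcement staffing. Adopters being bigger or richer therefore cannot by itself produce the coefficient.

For the colleague's concern to bite, adopters would need to be on a different trajectory. Explaining the whole estimate would take a relative fall of about 26% between the periods before and after adoption, for reasons the controls miss. With those periods centred about three years apart, that is roughly 10% a year. Non-random adoption makes some drift possible, but this would be a large one, and nothing described points to it. I'd look at estimates for the years before adoption and rerun the model against similar large cities, expecting the sign to hold.

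I also wonder about precision, since at most sixteen cities supply the policy changes, and clustered errors can be optimistic with few treated clusters. The standard error would have to grow by about half for the interval to reach zero. Some widening is likely, but that much would be surprising unless only a handful switched during the panel or one city dominates. A wild cluster bootstrap would check this.

I'd read the result as reasonable evidence that legislation was followed by about 26% fewer detected cases, with an interval of roughly 10–39% fewer. The baseline differences don't undermine it, and a causal reading rests on the usual assumption that trends would otherwise have been parallel. I'd keep the claim to detected cases, since those reflect enforcement as well as the amount of illicit trade.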